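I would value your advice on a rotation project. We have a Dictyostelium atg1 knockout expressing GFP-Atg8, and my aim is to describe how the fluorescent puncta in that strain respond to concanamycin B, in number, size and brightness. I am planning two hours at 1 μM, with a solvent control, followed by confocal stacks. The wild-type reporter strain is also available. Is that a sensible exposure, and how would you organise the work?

Two hours is the right choice for your question.

That exposure calls for care when someone wants to read extra wild-type puncta as autophagic flux. In GFP-Atg8 Dictyostelium, 1 μM concanamycin B takes about two hours to clearly impair lysosomes and flux, and by then it also mildly changes puncta numbers in the atg1 knockout. Since that strain cannot form autophagosomes, its response is not canonical flux. For flux work, one therefore pilots times in both strains and starts with a compromise of 1.5 hours.

You are studying the knockout's response itself, and you are not reading it as flux. Cutting the exposure could remove the very thing you want to describe, as one hour leaves the knockout without a clear change.

1. Split one knockout culture between imaging dishes. Give half 1 μM concanamycin B and half an equal volume of solvent.
2. Treat a pair of wild-type dishes in the same way. Their accumulation of puncta will show that the drug stock is working.
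3. Stagger the additions so that every dish is imaged at two hours, with the same laser power, detector settings and stack spacing.
4. Code the files, then measure puncta number, size and brightness using one detection rule throughout.
5. For each measure, subtract the knockout's solvent value from its drug value. Let the data give you the direction and size.
6. Repeat with independent cultures on different days. The change in number is mild, so you need to see it against day-to-day variation.

When you write up, leave the cause open. The drug might disturb other processes, or it might block some Atg1-independent turnover of the reporter, and these images will not separate the two.

Book the microscope for the two-hour treatment, and present the result as the knockout's drug-induced change in GFP-Atg8 puncta.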